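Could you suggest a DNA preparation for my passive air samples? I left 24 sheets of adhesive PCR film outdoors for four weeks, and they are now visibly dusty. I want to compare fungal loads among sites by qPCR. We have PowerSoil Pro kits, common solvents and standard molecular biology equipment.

The usual instinct is to soak spores off with acetone or ethanol and extract the dried residue, but that can erase your whole qPCR signal. Bead-beat the film itself, which should recover about as much DNA as pipetting the same spores directly.

First beat a spare piece to confirm that its adhesive stays attached. Then put loosely folded 3 × 1 cm pieces into bead tubes with 800 µL of lysis buffer. Run three 45-second cycles at 4.5 m/s with 15-second pauses, and chill on ice. Repeat that set, chill again and finish the kit.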